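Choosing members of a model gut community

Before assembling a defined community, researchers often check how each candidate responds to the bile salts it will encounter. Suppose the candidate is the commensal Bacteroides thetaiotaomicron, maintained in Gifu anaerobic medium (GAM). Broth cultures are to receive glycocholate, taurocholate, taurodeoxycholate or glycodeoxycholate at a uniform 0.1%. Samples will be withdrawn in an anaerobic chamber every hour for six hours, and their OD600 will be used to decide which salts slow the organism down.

The uniform dose puts one arm of this experiment at risk. With 0.1% glycodeoxycholate, GAM can slowly congeal, so later samples may be unrepresentative or impossible to withdraw. Use that salt at 0.05% to allow six hours of measurement. Glycocholate, taurocholate and taurodeoxycholate remain practical at 0.1%. The last has the same steroid core as glycodeoxycholate, so chemical resemblance is a poor guide to which dose needs lowering.

These concentrations come from limited experience with lactobacilli. Why and when the medium sets is not established, nor is it known whether cells are needed, so begin by checking them with Bacteroides.

First, prepare a sterile and an inoculated tube of every condition. Hold them anaerobically at 37°C for the entire six hours, tilting and pipetting each hour. Setting in the sterile tube points to the medium itself, whereas setting only in the culture suggests acid production or bile salt hydrolysis. Reduce any affected concentration and repeat the check.

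Next, inoculate the confirmed media and a bile-free control to equal density. If the salts are to be compared with each other, include all four at about 1 mM as well, since unequal doses confound that comparison. Mix and read OD600 at the start and hourly thereafter. Reject values from any culture that is thickening. They could be too high or too low, and neither subtracting a blank nor plating the same material repairs a bad sample.

Then express each time point as 100 × (treated OD600 − its blank) / (control OD600 − its blank). A falling percentage shows that turbidity is lagging behind the control. Only viable counts from fluid cultures can show whether cells are dying.

Finally, if glycodeoxycholate must be tested at 0.1% or higher, determine a minimum inhibitory concentration on plates. Lactobacilli are tested at about 0.1–0.75% on MRS agar for five days anaerobically. For Bacteroides, substitute an agar that supports its growth.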